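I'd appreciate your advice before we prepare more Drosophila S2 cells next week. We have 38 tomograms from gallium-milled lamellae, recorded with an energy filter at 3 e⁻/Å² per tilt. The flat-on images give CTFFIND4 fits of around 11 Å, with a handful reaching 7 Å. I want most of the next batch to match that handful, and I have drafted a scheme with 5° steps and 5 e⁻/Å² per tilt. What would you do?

Plot each flat-on image's fitted resolution against the local thickness measured in its tomogram. See how thin the areas reaching 7 Å are, then mill to that value next week or collect only where it is met.

I would shelve the 5° scheme. In untilted lamella images, exposures from around 1 to 9 e⁻/Å² give much the same fit limit, and only the confidence score rises. Thinner areas tend to fit further. That is an association, so remeasure thickness and fitted resolution on the new batch to see what you gained.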